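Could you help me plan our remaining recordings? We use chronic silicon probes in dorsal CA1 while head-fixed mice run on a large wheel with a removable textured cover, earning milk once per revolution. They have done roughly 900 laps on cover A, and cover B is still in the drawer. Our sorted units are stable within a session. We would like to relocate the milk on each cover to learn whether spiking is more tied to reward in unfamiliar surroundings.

Your spikes will come from animals that carry what they learned on A over to B. Meeting the same task in a second environment can make CA1 mostly goal-referenced, and equal training may not undo that. A single A-versus-B contrast would therefore entangle unfamiliarity with order, whichever instrument records it.

1. Test A before B leaves the drawer, since returning later may not recover the baseline.
2. Test B on first exposure.
3. Most importantly, test B again once its lap total matches A's. A rebound toward baseline argues for novelty, and a sustained bias argues for history.
4. Keep some mice on A with the same test schedule, and start half of any new animals on B.

For each test, run 100 laps before and after a half-revolution relocation. For units with dependable fields in both blocks, compute d = min(|Δ|, L − |Δ|) from peak displacement Δ and circumference L. Take w from where fixed-reward shifts fall to chance. Report spatial (d ≤ w), goal (d ≥ L/2 − w) and intermediate fractions per mouse.

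The evidence is narrow and laboratories differ, so let step 3 show whether this happens on your wheel.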